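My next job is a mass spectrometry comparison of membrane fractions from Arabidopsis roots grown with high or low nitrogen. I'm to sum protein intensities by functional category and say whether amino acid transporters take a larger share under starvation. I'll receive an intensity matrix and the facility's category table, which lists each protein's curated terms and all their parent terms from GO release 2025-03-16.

The words "all their parent terms" matter here, because they mean the table has already been propagated. In that release, a faulty is_a link leads from glutamate-gated ion channels (GO:0004970) to amino acid transmembrane transporter activity (GO:0015171). AtGLR3.3 inherits the transporter label even with curated evidence, though glutamate just opens it and inorganic ions go through. If it is detected, its intensity will land in my sum.

Deleting the channel term's rows wouldn't help, as the inherited label would stay. I need the direct annotations. I'll list GO:0015171 and its descendants, check the contributing definitions for actual amino acid movement, and remove GO:0004970 with everything below it before matching proteins. Anything with separate, valid transport support stays. Then I'll sort the members by family and domain and read about the odd ones.

The false label costs a classifier little accuracy, but that doesn't tell me its weight in an intensity sum. Calculating both totals will show that. Whatever the difference, I'll base the nitrogen comparison on the rebuilt category.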